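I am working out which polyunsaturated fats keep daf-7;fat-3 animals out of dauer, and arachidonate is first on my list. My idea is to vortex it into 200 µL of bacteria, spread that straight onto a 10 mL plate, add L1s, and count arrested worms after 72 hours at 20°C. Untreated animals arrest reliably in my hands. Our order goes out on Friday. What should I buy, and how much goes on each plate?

The natural first purchase is plain arachidonic acid, but order methyl arachidonate. Fed your way, the free acid can miss a rescue that the ester reveals, and you could wrongly cross arachidonate off your list. The sodium salt may share that weakness. Make a 100 mM ester stock in ethanol and vortex 5 µL into each plate's bacteria right before spreading, giving 50 µM over the agar. Controls get 5 µL of ethanol. Evidence across doses and lipids is thin, so compare acid and ester side by side as you continue.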